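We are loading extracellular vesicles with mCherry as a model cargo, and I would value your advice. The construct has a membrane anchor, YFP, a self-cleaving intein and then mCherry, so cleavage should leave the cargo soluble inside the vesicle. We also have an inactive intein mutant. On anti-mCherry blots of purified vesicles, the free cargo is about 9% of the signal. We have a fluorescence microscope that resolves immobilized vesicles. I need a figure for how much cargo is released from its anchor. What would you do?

I would treat 9% as a possibly large underestimate. It equals the cleaved fraction only if free and anchored mCherry give equal signal per molecule. The free form can be detected so poorly that a faint, tidy band conceals cleavage of half the protein or more. The second antibody and the imaging matter most here, particularly if you cannot make a calibration standard.

1. Probe the same preparations with anti-GFP to see the anchored YFP fragment. Calculate P/(P + U) separately for each antibody, where P is product and U is precursor. If they disagree, detection is biased. Agreement is less reassuring if the fragments are close in size, since both could be lost alike.

2. Load equal amounts of active and mutant vesicles, and calculate f = 1 − U(active)/U(mutant). This requires comparable reporter loading into both, is noisy at low cleavage, and includes nonspecific degradation. If much more precursor signal disappears than product signal appears, suspect under-detection.

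3. If you can drive a sample to complete cleavage, run it beside an equal amount of uncleaved material on the same membrane. Calculate k = P(fully cleaved)/U(uncleaved), then f = P/(P + kU). A k of 0.1, for example, would turn your 9% into about 50%. A k near 1 would justify the simple ratio.

4. Measure release without any transfer. Image the vesicles before and after a gentle permeabilization that lets soluble mCherry escape while the anchored protein remains. The fraction of red fluorescence lost estimates cleavage. Use the mutant to account for bleaching and loss of precursor, and check that YFP stays in place.

The evidence for this bias is narrow, and poor transfer is only a suspected cause, so do not borrow a correction factor. Meanwhile, write that free mCherry makes up 9% of the blot signal and that actual cleavage may be much higher.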